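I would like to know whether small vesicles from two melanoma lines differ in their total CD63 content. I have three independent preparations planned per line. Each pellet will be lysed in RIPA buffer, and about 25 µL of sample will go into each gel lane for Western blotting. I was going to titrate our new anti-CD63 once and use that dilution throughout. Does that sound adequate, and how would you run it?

Yes, an ordinary titration is adequate. Sample volume becomes a concern when intact vesicles are stained in suspension for flow cytometry. There, with some melanoma vesicles and at least one antibody, a 25 µL stain undercounts CD63 positives about fourfold relative to 100 µL, even though the antibody looks saturating. Your vesicles will be lysed, and the antibody will meet their protein on a membrane. Your 25 µL is only a loading volume.

1. Grow both lines under matching conditions, isolate their vesicles in the same way, and lyse them with protease inhibitors present.

2. Measure protein with a detergent-compatible assay such as BCA. Equal protein loading will give you CD63 per microgram of vesicle preparation.

3. Check the antibody's data sheet before adding sample buffer. Many anti-CD63 clones require non-reducing conditions, in which case you should omit DTT and mercaptoethanol.

4. Run identical lanes of pooled lysate and probe them with a few antibody dilutions around the supplier's recommendation. Choose one that gives clear signal with low background.

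5. At that dilution, blot a twofold series of the pooled lysate. Pick a load in the range where signal rises in proportion to protein.

6. Load that amount from all six preparations on one gel. Transfer, then image a total-protein stain to record loading and transfer.

7. Block, incubate with enough primary antibody solution to cover the membrane, wash, apply the secondary antibody and wash again. Image without saturating the detector.

8. Quantify the whole CD63 smear, which usually spans roughly 30 to 60 kDa because of glycosylation. Subtract background and divide by each lane's total-protein signal.

Compare the lines using the independent preparations as your replicates. Go ahead with your single titration, and use the chosen dilution for all the blots.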